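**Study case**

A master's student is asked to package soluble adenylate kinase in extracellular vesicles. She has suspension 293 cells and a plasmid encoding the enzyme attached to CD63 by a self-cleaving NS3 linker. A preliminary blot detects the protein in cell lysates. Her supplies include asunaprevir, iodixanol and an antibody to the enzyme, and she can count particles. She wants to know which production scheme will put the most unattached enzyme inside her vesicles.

**1. Why does the usual scheme of inhibiting, washing and warming fail?**
Enzyme loaded under asunaprevir stays anchored. Isolated vesicles show no appreciable further cleavage, even after 72 warm hours.

**2. What should she do instead?**
She should culture without inhibitor, harvest at 48 hours and purify cold. Cleavage appears slow enough for both packaging and release.

**3. How can she confirm this?**
Evidence exists only for Cre, so she should blot her vesicles beside a 3 µM asunaprevir control, comparing free/(free + fusion) and free enzyme per particle.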